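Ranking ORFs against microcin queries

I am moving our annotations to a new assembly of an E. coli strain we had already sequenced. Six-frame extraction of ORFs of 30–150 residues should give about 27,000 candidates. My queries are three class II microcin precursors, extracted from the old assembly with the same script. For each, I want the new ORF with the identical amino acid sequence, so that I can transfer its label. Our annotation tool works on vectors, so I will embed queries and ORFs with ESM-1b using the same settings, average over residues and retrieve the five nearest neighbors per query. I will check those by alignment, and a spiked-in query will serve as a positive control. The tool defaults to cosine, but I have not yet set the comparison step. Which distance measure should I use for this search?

The sequence you want is identical to your query, which makes this much easier than a homology search. The same amino acid string, passed through the same model with the same settings and averaging, gives the same vector apart from tiny rounding differences. Its cosine distance from the query will be essentially zero, and so will its Euclidean or Manhattan distance. These measures can disagree about the order of more distant neighbors, but all should put an identical sequence at the top.

The usual worries about averaged embeddings therefore have little force here. Averaging blurs local features, and short, glycine-rich or hydrophobic ORFs may crowd together because of their composition. That would matter if you were hunting for divergent microcins, but even among 27,000 candidates, a merely similar sequence should not beat an exact copy. Your alignment check will resolve any near ties. Length is no obstacle either, since 150 residues is far below the model's input limit.

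A more relevant worry is whether the right sequence gets into the candidate set at all. Microcin precursors are small, and a different start codon rule or length cutoff could drop one or change its leader. But your queries came from the same script, so wherever the underlying DNA is unchanged, you should get the same ORF with the same boundaries. The new assembly could still have corrected a base, split a locus or lost a plasmid. In that case the search would return five neighbors with no full-length identical match, which your alignments would reveal and no other distance measure could fix. The spiked-in query helps with that interpretation by showing that embedding and retrieval work.

Comparing the strings directly would also answer the question, but your tool works on vectors and a search this size is cheap. Keep the cosine default and go ahead as planned. I am very confident that it will retrieve each identical ORF that is present.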